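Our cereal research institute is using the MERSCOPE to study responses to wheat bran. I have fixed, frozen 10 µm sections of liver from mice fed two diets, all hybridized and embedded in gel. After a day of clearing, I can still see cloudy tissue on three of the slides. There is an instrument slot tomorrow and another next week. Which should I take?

Plan on next week, unless the slides have become transparent by tomorrow.

There is a situation in which visible tissue is acceptable. Young wheat inflorescence sections stay visible through days of clearing and still give good data, probably because their cell walls resist protease and detergent. Those are digested for a set time and judged by fluorescence. Your sections, however, are mouse liver, and the wheat was only in the feed. Liver has no cell walls, so cloudiness most likely means that protein and lipid remain. The standard endpoint of transparency applies.

1. Open the manufacturer's current guide for fixed, frozen tissue, and confirm that your buffer, proteinase K amount and incubator temperature match it.
2. Make sure that each gel is fully covered and that the dish is sealed against evaporation.
3. Continue clearing, replenishing the solution as directed. Respect the guide's time limit at each temperature.
4. Examine the slides daily against a dark background, and move on when the tissue is transparent. If progress stalls, consult the guidance for resistant tissue or ask technical support.
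5. Check autofluorescence, which is often strong in liver, and photobleach as the guide recommends. Bleaching does not replace clearing.
6. Wash the gels, stain with DAPI and PolyT, and confirm that the stain has worked before loading.
7. After decoding, check transcript counts, blank barcodes and the positions of familiar liver markers.

Use the same endpoint for both diets. Residual material can raise background and reduce detection, so running one group cloudy and the other clear could create an apparent dietary effect. If some slides finish early, keep them under the storage conditions in the guide, and check that your booking falls within the permitted storage time.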